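This method is for comparing speed change thresholds with ordinary two-interval speed discrimination, when one interval moves at a constant speed V and the other steps from V − d to V + d. Reporting the full step, 2d, makes an equally sensitive observer look about 1.4 to 2 times worse at detecting change. For adults judging upward steps in looming motion, full-step scoring shows a clear deficit, and scoring d removes the evidence for it.

The inflation arises because the step is twice the difference between the intervals. Let Δ be the test speed minus V in the ordinary task, and assume each speed estimate has independent Gaussian noise σ. Ordinary discrimination then gives d′ = Δ/(√2σ). Comparing the intervals' start or end speeds gives d′ = d/(√2σ), so d/Δ is 1 at threshold. Comparing the changes within the intervals gives d′ = 2d/(2σ), so d/Δ is 0.71. Even that better strategy yields a full step 1.41 times the ordinary threshold.

With looming motion and a fixed V, observers probably compare start or end speeds. However, inefficient use of the step can also give a ratio near 1, so matching thresholds do not establish equal sensitivity.

Fit accuracy against d in the change task and against Δ in the ordinary task, and read both thresholds at the same accuracy, such as 75%. Report the full step as a labelled second analysis. If you need Weber fractions, one option is to divide both thresholds by V. Dividing the full step by the starting speed turns a d/V of 0.20 into 0.50.

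Estimate d/Δ with a confidence interval, preferably in the same observers, since a ratio reliably above 1 indicates a cost that scoring cannot explain. If your conclusion depends on which cue observers use, also compare a fixed base speed with one that varies widely between intervals. This makes start and end speeds unreliable, so performance that holds up points to use of the step.

The full step is the right measure when the step starts at V, where the two scorings coincide. It is also the natural measure when no useful between-interval speed comparison exists, as in single-interval tasks.

The factor of two between the scorings holds for any symmetric step, and rescoring costs nothing. By default, including for lateral motion or downward steps, report both scales and call the change task harder only when d/Δ is reliably above 1.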